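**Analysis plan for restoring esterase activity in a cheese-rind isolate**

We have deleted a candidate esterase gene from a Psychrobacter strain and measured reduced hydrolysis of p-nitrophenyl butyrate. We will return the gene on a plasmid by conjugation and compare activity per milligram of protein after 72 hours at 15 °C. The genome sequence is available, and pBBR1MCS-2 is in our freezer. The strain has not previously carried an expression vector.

Each activity measurement will come from descendants of a cell that both received a plasmid and kept copying it. Our stock vector, despite its broad host range, may not replicate in Psychrobacter and could leave us nothing to assay. Because it works in at least one strain and reports are inconsistent, we will decide in our own mutant before cloning.

**Default vector.** We will use pPS-BR, which carries a native Psychrobacter replicon, after checking the genome for closely related resident plasmids.

**Establishment.** We will mate in empty pPS-BR and empty pBBR1MCS-2 separately and report transconjugants divided by recipients. Colonies with pPS-BR alone will implicate replication. If neither establishes, we will verify transfer into a permissive host before reviewing selection, restriction and other replicons.

**Maintenance.** We will require recovery of intact plasmid from purified transconjugants. Retention will be resistant colonies divided by colonies tested after 72 unselected hours at 15 °C.

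**Complementation.** We will clone into a well-retained backbone and compare activity with that of the mutant and wild type carrying the same backbone empty.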